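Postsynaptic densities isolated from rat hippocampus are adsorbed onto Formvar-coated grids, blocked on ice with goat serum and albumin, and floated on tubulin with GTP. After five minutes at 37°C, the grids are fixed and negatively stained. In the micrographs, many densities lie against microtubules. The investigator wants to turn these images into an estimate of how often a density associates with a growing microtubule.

Block the grids a second time, at 37°C, before they meet tubulin. Prepare a fresh set, rinse in cold tubulin buffer after the cold blocks, and incubate for 15 minutes at 37°C in 10% goat serum. Include protease inhibitor cocktail at 1:100 in both serum blocks to protect the densities. Rinse briefly and begin polymerization.

Formvar blocked only on ice can still hold microtubules when warm, and these touch densities by chance. The existing images may therefore overstate association. Warming may expose new sites on the film, which prewarming in plain buffer would leave uncovered.

That explanation is unproven, and support for the remedy is largely qualitative, so check it before scoring. Count microtubules per random field on grids without densities that were unblocked, cold-blocked, or blocked at both temperatures. The first confirms polymerization, and the last should be nearly bare. If it is not, lengthen the warm block and retest.

Finally, compare the fraction of densities touching microtubules with that of similarly sized, identically blocked latex beads. An excess supports association, whether by capture or nucleation.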